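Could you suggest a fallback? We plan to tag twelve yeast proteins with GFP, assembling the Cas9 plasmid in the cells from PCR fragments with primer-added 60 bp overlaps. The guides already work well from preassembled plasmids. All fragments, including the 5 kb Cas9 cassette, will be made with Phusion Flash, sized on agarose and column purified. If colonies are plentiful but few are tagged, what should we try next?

Most people would redesign the guides, but yours are known to cut. I would look instead at accepting each fragment on its migration, because different molecules can travel together and be taken for the one you expect. People who study guanine-rich DNA meet this when a single folded strand runs alongside multistranded forms and is counted as one of them.

Your cassette would be only about 1% shorter without an entire overlap. Yeast can close the plasmid without it, probably by end joining, so you would get colonies with no Cas9 and might decide that your proteins tolerate tags poorly.

Long products from an accurate polymerase can apparently have incomplete ends, and this can cost more than point mutations do, although the evidence is thin. Re-amplify each purified, diluted fragment with 20-nucleotide primers matching its outermost bases. Avoid the tailed primers, which would rebuild anything missing. Include a no-template control and, if possible, a correctly assembled plasmid. If the plasmid amplifies and a fragment doesn't, remake that fragment from its original template with PrimeSTAR GXL, despite the higher stated error rate, and test it again.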